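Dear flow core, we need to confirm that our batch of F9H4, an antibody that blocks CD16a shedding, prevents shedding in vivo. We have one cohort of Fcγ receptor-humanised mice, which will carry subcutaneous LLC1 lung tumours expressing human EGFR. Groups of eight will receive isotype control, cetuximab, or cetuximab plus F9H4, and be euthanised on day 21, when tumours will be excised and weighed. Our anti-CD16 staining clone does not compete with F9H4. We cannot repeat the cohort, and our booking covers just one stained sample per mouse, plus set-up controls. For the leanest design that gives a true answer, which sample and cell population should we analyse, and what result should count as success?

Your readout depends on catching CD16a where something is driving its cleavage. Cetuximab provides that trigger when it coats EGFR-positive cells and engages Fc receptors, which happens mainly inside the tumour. What if that same engagement also removes the receptor by other routes? Your stain sees only what remains on the surface. In a tumour, internalisation and cytokine effects on synthesis could keep CD16a low even with cleavage fully blocked. Blood should be less exposed to these influences, but is useful only if cetuximab causes a loss there.

You couldn't settle that on paper. It has been found experimentally in this model that blood NK cells tend to lose CD16a with cetuximab and keep it when F9H4 is added, whereas blood monocytes have no loss to rescue. Tumour NK cells and macrophages can stain lower with the effective combination, for reasons still unproven. The evidence is narrow, but your isotype and cetuximab groups will reveal whether the necessary loss occurred.

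Analyse blood NK cells (live CD45+ CD3− NK1.1+, gated without CD16) on day 21, since tumour staining risks condemning a good batch. Success is a fall in CD16a with cetuximab that F9H4 prevents. Stain promptly in the cold, and call the test inconclusive if cetuximab alone causes no fall.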